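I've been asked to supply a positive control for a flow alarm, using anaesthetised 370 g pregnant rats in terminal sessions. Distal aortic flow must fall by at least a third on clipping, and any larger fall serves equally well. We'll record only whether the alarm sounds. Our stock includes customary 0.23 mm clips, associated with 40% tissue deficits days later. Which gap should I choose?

That 40% is a delayed figure, and I need an immediate one. Given time to adjust, a system can hide its first response. Low oxygen's suppression of natural killer cell interferon in blood cultures even reverses within a week, probably as control cells divide and lose output.

The figure does mislead here: 0.23 mm cuts aortic flow by about 85% at placement, and compensation probably accounts for the gentler later picture. If I needed 35–40%, I'd calibrate from 0.43 mm.

To spoil my test, though, the extra severity would have to change the answer. I have a minimum and no maximum, and 85% clears a third comfortably. No animal will recover from anaesthesia to suffer the consequences. I'll fit the stock 0.23 mm clips and note whether the alarm sounds.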